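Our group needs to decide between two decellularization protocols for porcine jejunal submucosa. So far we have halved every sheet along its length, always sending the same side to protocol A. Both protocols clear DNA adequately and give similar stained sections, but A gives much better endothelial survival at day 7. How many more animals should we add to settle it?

More animals cut that way would repeat a possible bias. A lengthwise split can put smooth tissue in one protocol and wrinkled tissue in the other. Smooth tissue can support endothelium so much better that it reverses a ranking, and neither DNA nor histology reveals this. Your present gap therefore cannot rank the protocols.

Inspect your offcuts or photographs for texture. Then separate new sheets into smooth and wrinkled regions, and randomize both protocols within each. Estimate day-7 A minus B separately for the two regions, counting each animal as one replicate.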